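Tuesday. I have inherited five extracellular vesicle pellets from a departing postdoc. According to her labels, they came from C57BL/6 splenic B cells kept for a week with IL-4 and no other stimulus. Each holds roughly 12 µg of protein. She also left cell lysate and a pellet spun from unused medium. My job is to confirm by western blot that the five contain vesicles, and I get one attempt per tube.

The tetraspanins detectable in B-cell vesicles change with the stimulus, so those labels decide my antibody. A week of IL-4 alone gives reliable CD9, whereas CD81 needs LPS to become strong, and CD63 needs LPS plus IL-4. I would have reached for CD81, knowing it is on the cells, but a blank lane would tell me almost nothing. I will use CD9.

This rests on limited, qualitative evidence, so I will first try the antibody on a fresh IL-4 pilot preparation. Then I will load 10 µg per pellet, non-reduced, alongside her lysate and medium pellet, because serum may bring its own CD9. After Ponceau staining, I will cut near 50 kDa and probe the bottom for CD9 at 22–27 kDa and the top for calnexin at about 90 kDa.

A tube passes if its CD9 clearly exceeds the medium lane and calnexin shows in the lysate but not in the pellet. If CD9 is absent, I will check a known positive before blaming the preparation.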